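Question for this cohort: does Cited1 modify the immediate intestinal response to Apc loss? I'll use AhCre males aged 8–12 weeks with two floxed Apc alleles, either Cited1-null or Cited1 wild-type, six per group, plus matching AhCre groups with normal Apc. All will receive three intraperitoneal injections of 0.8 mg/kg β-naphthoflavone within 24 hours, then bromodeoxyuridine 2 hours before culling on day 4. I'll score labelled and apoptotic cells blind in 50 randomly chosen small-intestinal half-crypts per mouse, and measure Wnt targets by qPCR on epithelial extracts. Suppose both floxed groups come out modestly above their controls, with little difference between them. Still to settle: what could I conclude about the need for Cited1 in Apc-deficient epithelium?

The comparison requires Apc deletion in most crypts. AhCre induction normally uses 80 mg/kg β-naphthoflavone per injection, so 0.8 mg/kg is a hundredfold lower and will probably give only patchy recombination. Randomly chosen crypts and pooled extracts would then largely represent Apc-intact cells, diluting any Cited1 effect. The modest rises fit this, since widespread Apc loss produces dramatic crypt expansion and Wnt activation by day 4. I should check whether the dose is a typo, use 80 mg/kg, and confirm deletion by recombined-allele PCR and nuclear β-catenin staining. As planned, similar results in the two groups could not tell me whether Apc-deficient epithelium needs Cited1.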